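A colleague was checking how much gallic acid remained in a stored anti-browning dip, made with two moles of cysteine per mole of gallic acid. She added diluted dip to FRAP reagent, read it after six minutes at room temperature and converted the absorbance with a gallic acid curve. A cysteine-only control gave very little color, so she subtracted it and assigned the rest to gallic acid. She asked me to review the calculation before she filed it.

Her result could be about twice the true value. Cysteine barely responds alone in FRAP, yet a twofold excess can roughly double gallic acid's signal, and some phenols approach fivefold. Her control misses this because the excess appears only in the mixture. Allowing one or two electrons per cysteine for recycling would probably undercorrect this assay bias. She should repeat the measurement, adding about 2.5 moles of mercury(II) acetate per mole of cysteine before the reagent. Mercury is highly toxic and requires hazardous-waste disposal. For an additive total of both ingredients, she should use CUPRAC.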